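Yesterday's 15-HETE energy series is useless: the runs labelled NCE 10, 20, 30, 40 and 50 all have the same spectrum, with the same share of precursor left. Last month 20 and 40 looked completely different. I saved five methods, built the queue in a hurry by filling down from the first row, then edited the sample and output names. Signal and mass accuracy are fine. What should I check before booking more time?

Most likely, filling down copied the first method into every row, so you ran one energy five times under different names. Check the instrument method column in the saved sequence, widening it to see the full filename.

Then open an MS2 scan from each raw file and read the energy in the scan filter or header, for example hcd10.00. Each file also stores the method that acquired it. If all five used the same method, select the right one for each row and rerun. Yesterday's files still count as replicates at that energy.

If five different methods ran, check that each was saved with its intended NCE, then look at the inclusion lists. A collision energy entered there overrides the general setting and carries over when you copy a method. Clear it or set it correctly in each one.

At the next session, run NCE 10 and 50 first and compare them before starting the rest. The precursor should dominate at 10 and be largely gone at 50. If they still match, infuse the standard and change the energy by hand in Tune. If the spectrum responds, you can record the whole series there in minutes. If it doesn't, send those spectra and last month's to whoever looks after the instrument.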